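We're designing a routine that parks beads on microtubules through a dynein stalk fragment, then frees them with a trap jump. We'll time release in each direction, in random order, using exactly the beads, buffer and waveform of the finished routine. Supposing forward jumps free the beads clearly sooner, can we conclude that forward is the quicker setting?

Protein aging during the session might ordinarily skew the comparison, but your random order spreads it over both directions.

The abrupt loading does catch my eye, since a bond's lifetime can depend on how a force arrives as well as on its size. This fragment can show a forward bias under jumps that is absent under slow ramps, possibly owing to the loading spike. That misleads people when they take jump results to describe the protein under other kinds of pull.

Your routine, however, will use the very waveform you are testing. If the jump itself helps to loosen the bond, it will do so in service too. So yes, you could draw that conclusion. Run the jumps as planned, compare the release times, and adopt the faster direction.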